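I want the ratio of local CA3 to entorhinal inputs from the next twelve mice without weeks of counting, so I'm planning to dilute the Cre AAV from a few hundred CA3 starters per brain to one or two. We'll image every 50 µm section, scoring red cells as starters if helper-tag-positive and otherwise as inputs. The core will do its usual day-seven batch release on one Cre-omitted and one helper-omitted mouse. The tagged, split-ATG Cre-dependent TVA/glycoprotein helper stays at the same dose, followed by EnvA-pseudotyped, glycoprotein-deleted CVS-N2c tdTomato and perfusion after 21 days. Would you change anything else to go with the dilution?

The diluted Cre reaches very few neurons, but the helper still enters thousands, and the same rabies dose then washes over them all. Any particle that gets in without Cre, through trace TVA or residual native envelope, makes a red cell near the needle. If that cell has no detectable tag, it is scored as a local CA3 input.

Did that matter before? A few dozen such cells would have vanished among the inputs to hundreds of starters. With one or two starters, true inputs fall roughly a hundredfold while this background stays put. Because it should lie mostly near the injection, it would preferentially inflate the CA3 side of the ratio.

The split-ATG design makes leaky TVA expression much less likely, so I would not replace the helper. It does nothing, however, about incompletely pseudotyped rabies. Imaging every section prevents sampling losses, but cannot tell how a red cell became infected.

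Would the core's two mice reveal the problem? They test the right routes, but at day seven. CVS-N2c expresses relatively slowly and spares its host, so a cell that is too dim to count after one week can be bright and still alive after three. Those extra two weeks also allow any rare, leaky glycoprotein expression to support spread. A clean batch release therefore does not establish that day-21 background is small beside one neuron's inputs. It may be, but the experimental brains cannot show that themselves.

Some mice will also have no starter at this dilution. That costs yield, but they cannot serve as dependable blanks, since a starter may have died or escaped tag detection.

I would keep the dilution and make one addition before committing the twelve: about three Cre-omitted mice, with the same helper and rabies lots and doses, perfused at 21 days and scored identically. Nearly empty brains are quick to count. If their red cells are negligible beside the CA3 and entorhinal counts expected from one starter, proceed unchanged. Otherwise, use enough Cre, perhaps for tens of starters, that true inputs dwarf the measured background.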